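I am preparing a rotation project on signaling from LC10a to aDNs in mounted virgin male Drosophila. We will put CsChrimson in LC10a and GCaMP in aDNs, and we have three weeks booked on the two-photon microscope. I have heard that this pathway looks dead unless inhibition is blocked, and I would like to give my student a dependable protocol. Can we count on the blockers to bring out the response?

Yes. In this very preparation, inhibition hides the aDN response, and blocking it reveals a calcium signal in the dendrites. Ordinary saline gives no detectable response across several stimulation patterns, so spend your microscope time as follows.

1. Feed the experimental males 1 mM all-trans-retinal. Raise siblings without retinal as controls. Keep females out of these groups, since their aDNs lack the contact and give no evoked response even with blockers.

2. Find the aDN dendrites where LC10a contacts them. Draw separate regions for the axons, because the response is clear only in dendrites.

3. Record in ordinary saline while giving four 5 s trains, 20 s apart, of 10 ms pulses of 630 nm light at 40 Hz.

4. Bathe the brain for 15 minutes in saline with 150 µM picrotoxin and 50 µM CGP54626. This is the step that matters most. Picrotoxin blocks GABA-A receptors and glutamate-gated chloride channels, and CGP54626 blocks GABA-B receptors.

5. Leave both drugs in the bath and repeat the stimulation while imaging the same dendrites.

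6. Also test 300 µM picrotoxin with 50 µM CGP54626, which gives a bigger signal.

7. Run the same sequence in vehicle-only flies and in the retinal-free siblings given both drugs. Picrotoxin can bring on spontaneous activity, so accept only responses that are locked to the light and missing from both controls.

8. Should a preparation stay silent at the higher dose, check stimulation in AL5a, which LC10a drives strongly without drugs, and log the aDN result as inconclusive.

The signal most likely crosses the direct contact, but calling it monosynaptic takes a separate test, since the bath releases other neurons too. Nor will the bath tell you where the inhibition acts or through which receptor. Go ahead with the project, and report the response as a pathway revealed by disinhibition.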